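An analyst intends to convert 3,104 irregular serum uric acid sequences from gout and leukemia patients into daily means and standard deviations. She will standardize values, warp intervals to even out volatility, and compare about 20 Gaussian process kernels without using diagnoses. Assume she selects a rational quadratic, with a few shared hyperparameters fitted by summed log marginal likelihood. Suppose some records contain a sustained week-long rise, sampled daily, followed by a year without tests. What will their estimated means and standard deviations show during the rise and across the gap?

Gaussian process regression estimates each day's value by weighting observations according to their covariance with that day. Nearby measurements constrain the estimate strongly and distant ones weakly. With the kernel and warping fixed, the standard deviation depends on where the observations lie in time. A rational quadratic mixes length scales, allowing quick changes alongside slowly fading correlations.

Tuning by another criterion, such as cross-validation, could shift the length scale and noise level somewhat. To change the picture, it would have to treat seven consistently high readings as noise, or make an unobserved year highly predictable. With only a few hyperparameters constrained by 3,104 sequences, sensible criteria are very unlikely to disagree that much.

During the rise, the mean will follow the elevated measurements, with some rounding of the onset and peak. The standard deviation will be small, because several neighbouring readings support each day's estimate.

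Across the gap, the mean will relax smoothly from the last elevated values toward the prior mean, which is zero on the standardized scale, then bend to meet the next measurements. The standard deviation will grow, peak around the middle of the gap and shrink as testing resumes. Warping shortens the effective gap and the kernel has long tails, so neither quantity need fully reach its prior value. The smooth curve across that year reflects missing information and is no evidence that uric acid was stable.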